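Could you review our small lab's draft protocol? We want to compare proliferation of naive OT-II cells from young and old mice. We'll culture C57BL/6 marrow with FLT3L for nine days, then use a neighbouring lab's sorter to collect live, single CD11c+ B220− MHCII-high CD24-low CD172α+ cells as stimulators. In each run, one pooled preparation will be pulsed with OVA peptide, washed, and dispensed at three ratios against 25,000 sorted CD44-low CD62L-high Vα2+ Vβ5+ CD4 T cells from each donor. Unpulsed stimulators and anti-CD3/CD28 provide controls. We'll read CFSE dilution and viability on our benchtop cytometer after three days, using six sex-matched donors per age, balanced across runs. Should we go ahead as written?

We start with marrow in FLT3L, which gives a mixture of plasmacytoid cells and both conventional dendritic cell types by day nine. Our gate removes the B220-positive and CD24-high populations and keeps cDC2-like cells, which present well to CD4 T cells and carry the I-Ab that OT-II requires. These cultures normally yield millions of cells per mouse, so supplying wells of 25,000 responders should be comfortable.

Sorting and the trip from next door may activate some stimulators and kill others, and washing leaves a finite peptide load that decays during culture. All of that changes stimulus strength. However, young and old responders share one preparation in each run, and ages are balanced across runs, so it should not create an age difference. Peptide also bypasses antigen processing, and three ratios reduce the chance that saturation hides an effect.

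On the responder side, old mice accumulate memory-like cells and may have a different proportion of cells bearing the transgenic receptor. Either would distort a comparison of bulk CD4 cells, but we sort for naive phenotype and both receptor chains, then plate equal numbers. Some cells may still carry a second, endogenous alpha chain, though that is a limited concern when we are comparing phenotypically naive OT-II populations.

Once the cells are in the wells, those from old donors might die more readily, including after CFSE labelling, and our viability readout helps separate that from failure to divide. Unpulsed stimulators reveal responses to serum proteins or self antigens and locate the undivided peak, while anti-CD3/CD28 tests responsiveness independently of presentation. At three days, divisions should still fall within the range CFSE resolves. Six donors per age give us real biological replication, albeit with limited sensitivity to subtle differences.

None of these risks looks likely to bias the age comparison materially, so we should go ahead as written.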